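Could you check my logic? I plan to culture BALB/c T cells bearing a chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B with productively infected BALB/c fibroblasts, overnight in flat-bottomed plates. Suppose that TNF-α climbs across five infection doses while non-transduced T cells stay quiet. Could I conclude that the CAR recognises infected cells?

Many would ask about a reaction to foreign tissue, but your strains match. Consider instead that you are assigning a pooled output to a single input. Any contributor that the controls miss then gets counted as your target. Seaweed chemists overstate alginate in this way when they weigh a calcium precipitate that also holds other polysaccharides. Your precipitate is the TNF-α, and the extra material is the response to released virus, which becomes more plentiful with dose. Poor cell recognition could look convincing.

So you couldn't, because free virions can trigger this kind of CAR themselves. Give 50,000 T cells purified virions alone, at zero and 0.5–8 infectious units per cell, and measure cytokines at 24 hours against irrelevant-CAR and non-transduced controls. Until you also have surface staining and specific lysis of the fibroblasts, report a response to antigen on cells, virions or both.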